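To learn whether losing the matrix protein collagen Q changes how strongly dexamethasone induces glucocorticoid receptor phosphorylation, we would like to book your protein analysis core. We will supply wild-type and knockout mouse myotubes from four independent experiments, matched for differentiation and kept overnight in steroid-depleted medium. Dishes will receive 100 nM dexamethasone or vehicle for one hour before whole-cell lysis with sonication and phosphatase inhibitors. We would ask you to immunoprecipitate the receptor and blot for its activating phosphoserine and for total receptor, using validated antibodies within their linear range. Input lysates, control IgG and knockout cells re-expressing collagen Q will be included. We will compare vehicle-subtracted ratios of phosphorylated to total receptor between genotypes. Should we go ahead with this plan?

Within minutes of dexamethasone addition, the receptor changes chaperone partners, enters the nucleus and binds chromatin. A mild cytoplasmic extraction could therefore lose the very pool that is most phosphorylated. Here, whole-cell lysis with sonication should recover it, and phosphatase inhibitors should preserve the modification during immunoprecipitation. I see little reason to expect treated and vehicle dishes to be sampled differently.

Receptor abundance can also move, because ligand promotes its degradation and the knockout might start with a different amount. Substantial downregulation generally takes several hours, though, and dividing phosphorylated by total receptor from the same precipitate accounts for differences in abundance and recovery. With validated antibodies in their linear range, that ratio should track the phosphorylated fraction. Inputs and control IgG would expose uneven capture or nonspecific bands.

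Next I wonder whether the cells start from comparable states. Collagen Q anchors acetylcholinesterase and interacts with MuSK, so its loss could alter myotube maturation or basal kinase activity. Matching differentiation addresses the first, while overnight steroid depletion and vehicle subtraction address baseline phosphorylation. Re-expression then tests whether a difference follows collagen Q or is a peculiarity of the knockout line.

Finally, 100 nM is well above the receptor's dissociation constant of several nanomolar, so occupancy should be high in both genotypes, and phosphorylation should be well developed by one hour. That could conceal a shift in sensitivity at low doses, but the question is how strongly phosphorylation is induced, which a near-saturating dose suits. Four independent experiments provide real replication for seeing a sizeable, consistent difference.

I am fairly confident that this design measures what you intend, and none of these concerns calls for a change. Go ahead and book the core as planned.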